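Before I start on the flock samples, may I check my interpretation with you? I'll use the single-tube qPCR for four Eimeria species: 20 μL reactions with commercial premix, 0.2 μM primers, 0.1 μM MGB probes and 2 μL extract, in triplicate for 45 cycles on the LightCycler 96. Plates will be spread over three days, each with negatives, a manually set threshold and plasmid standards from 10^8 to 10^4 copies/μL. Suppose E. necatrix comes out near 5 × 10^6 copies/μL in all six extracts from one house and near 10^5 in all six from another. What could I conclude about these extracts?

Let's follow one E. necatrix target molecule. It may wait three days for its plate, but in a cold or frozen purified extract, little happens to it. Its plasmid counterpart could stick to a tube wall, especially in the weakest standard, so we make those dilutions fresh. Each plate's standards share the samples' threshold, so threshold differences largely cancel.

Now we pipette our molecule into the premix, among about ten million copies for one house or 200,000 for the other. Both are inside the standard range. It melts, binds primer and is copied, and the richer extract crosses threshold roughly 5.6 cycles earlier.

Could something hold it back? Faecal inhibitors may travel with it, but to create this gap they would have to cost over five cycles, similarly in all six extracts. It also shares polymerase and nucleotides with three other targets. A far more abundant species could flatten its curve, but limited, species-specific primers restrain that competition, and 200,000 copies emerge early. Neither effect is likely to approach fiftyfold, and suppression that strong would usually show in the curve shapes.

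So, with clean negatives and sound standard curves, we can conclude that the first house's extracts contain roughly fifty times more E. necatrix target DNA per microlitre. The absolute values are plasmid-equivalent copies, and the ratio is the firmer result. Translating it into oocysts per gram or disease would need information on sampling, recovery and copies per oocyst, but the comparison of extracts stands.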